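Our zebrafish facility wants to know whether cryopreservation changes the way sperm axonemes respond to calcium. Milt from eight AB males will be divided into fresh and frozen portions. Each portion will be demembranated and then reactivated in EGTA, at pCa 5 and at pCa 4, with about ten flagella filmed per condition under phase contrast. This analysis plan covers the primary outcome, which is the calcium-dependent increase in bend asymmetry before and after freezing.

The decision that matters most is the ATP concentration, and it will be made at pCa 4, our highest calcium level. Generous ATP produces a quick beat in a shrinking share of cells. High calcium sharpens that loss, so that 150–200 µM may silence a sample whose EGTA counterpart still moves. We could easily mistake this for freezing damage.

**Preparation.** The base contains 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40. Dilute milt into 20 volumes of base with 0.1 mM EGTA, store it on ice and discard it after an hour. Reactivate in 10 volumes of base, starting with 50 µM ATP and including 50 µM ADP to make frequencies more consistent. Add 0.1 mM EGTA for the control or 0.1 mM CaCl₂ for nominal pCa 4, and use a calculated calcium buffer for pCa 5.

**Pilot.** With spare fresh milt, compare 50, 100, 150 and 200 µM ATP in EGTA and at pCa 4, leaving ADP unchanged. Tabulate the percentage beating apart from frequency. Adopt the level with the most steady beating at pCa 4 for all six conditions, even if it is the slowest. If only calcium samples fail, go lower. The upper limit is thinly documented, so rerun the pilot if the buffer changes.

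**Measurement.** Record head-attached cells with unobstructed tails at roughly 100 frames per second. For each cell, pool tangent angles from five or more frames spanning a beat and fit θ(s) = κs + b against arc length s. Take |κ| as asymmetry, and compare its rise in calcium between each male's fresh and frozen portions.

**Checks and reporting.** Look for symmetrically oscillating residuals, and fit regions separately where they are skewed. Fresh sperm should beat almost symmetrically in EGTA and become slower and more lopsided in calcium. Give the percentage beating for every condition, and state that intact sperm beat much faster.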